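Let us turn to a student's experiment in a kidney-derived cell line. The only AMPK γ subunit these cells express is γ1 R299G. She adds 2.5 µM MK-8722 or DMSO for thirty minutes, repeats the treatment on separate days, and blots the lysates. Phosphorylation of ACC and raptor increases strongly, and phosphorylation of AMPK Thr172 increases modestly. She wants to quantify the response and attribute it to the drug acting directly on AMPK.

When would we hesitate over that conclusion? In ordinary cells, a few micromolar MK-8722 can activate AMPK in two ways. It binds the allosteric site, and it can also disturb energy supply, raising AMP, which the γ subunit senses. There, increasing Thr172 phosphorylation would send us back to find the lowest dose that gave strong substrate phosphorylation.

But look at her γ subunit. R299G is insensitive to AMP, and there is no other γ subunit to take its place. Even if AMP rose, her kinase could not respond to it. The second route is closed, so she can analyse the experiment in the usual way.

First, she confirms that the bands lie within the detector's linear range and subtracts the local background. A saturated band would understate the response.

Second, she divides each phosphorylated signal by the corresponding total protein: phospho-ACC by ACC, phospho-raptor by raptor, and phospho-Thr172 by AMPKα. This separates changes in phosphorylation from differences in protein amount.

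Third, she divides each treated ratio by the DMSO ratio from the same day and blot. That gives her a fold change for each experiment.

Fourth, she plots those values individually and calculates a mean and confidence interval on the log scale. Each day's culture counts as one replicate, however many lanes she ran from it.

Fifth, she reports direct activation, stating the genotype, concentration and treatment time. The modest Thr172 increase fits that reading, because drug binding can shield the site from phosphatases and let phosphate accumulate without help from AMP.

Her claim concerns how AMPK was activated, and she is making no claim about mitochondrial health. She can therefore use the blots she already has and finish the figure.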